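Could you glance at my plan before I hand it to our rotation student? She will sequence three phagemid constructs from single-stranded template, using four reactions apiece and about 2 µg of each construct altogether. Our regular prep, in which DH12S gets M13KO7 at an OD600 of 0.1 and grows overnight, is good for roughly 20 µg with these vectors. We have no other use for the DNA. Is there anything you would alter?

Set the supply against the demand first: 20 µg is ten times what she needs, so leave the prep alone.

Infection density matters when ssDNA is in short supply. Your host and helper give several-fold more when infected near OD600 0.6, and expanding the culture after infection can ruin a batch. For a large order, I would suggest infecting the full volume at that density, after trying both timings in small flasks, because the gain isn't consistent from group to group. Here, a higher yield would buy her no additional sequence, so that exercise isn't worth her time.

Have her grow each construct under selection to 0.1, add your normal amount of helper, and follow with kanamycin at the usual time. After overnight shaking, she should clear the supernatant thoroughly, precipitate the particles and purify the DNA. A quick gel and a concentration reading will let her load the amount the sequencing service requests, with primers that anneal to the packaged strand.

Give her the protocol unchanged and order the twelve reactions.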